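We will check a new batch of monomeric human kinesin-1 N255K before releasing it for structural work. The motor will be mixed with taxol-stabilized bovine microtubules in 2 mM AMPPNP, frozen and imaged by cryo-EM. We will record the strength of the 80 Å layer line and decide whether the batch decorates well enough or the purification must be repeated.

Acceptance will rest on motor density outside the microtubule wall in sums of aligned segments. We will exclude disrupted microtubules, then sum equal numbers of segments from this batch, wild-type decorated microtubules and bare microtubules, all imaged under similar conditions.

The layer line alone could condemn a good batch because it depends on order as well as occupancy. N255K gives a weaker line than wild type while looking similarly decorated in sums, although that resemblance has not been quantified. Its bound heads probably move or adopt varied orientations, which can dim the sums as well.

We will also run co-sedimentation in the same buffer with AMPPNP. The motor must pellet with microtubules and remain in the supernatant without them. This establishes binding in solution only.

If summed density is low but the motor binds, we will revisit grid preparation. If both checks fail, we will repeat the purification. If density approaches wild type, we will release the batch despite a weak line, investigate head and lattice disorder, and plan for limited resolution.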